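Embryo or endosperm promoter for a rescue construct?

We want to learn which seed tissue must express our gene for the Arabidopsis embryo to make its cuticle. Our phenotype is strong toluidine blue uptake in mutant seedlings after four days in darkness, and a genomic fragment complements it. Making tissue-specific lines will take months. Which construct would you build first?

Best answer: Hold off on both until you know there is something in the seed to rescue. Blue seedlings can grow from embryos with a normal barrier. Open mutant and wild-type seeds once the embryos fill them, before desiccation, and stain the intact, freed embryos for sixty seconds (0.05% toluidine blue, 0.4% Tween 20). Wash five times and compare many. Sampling earlier hides differences, because wild type, despite a continuous-looking cuticle, only starts tightening near mid torpedo. Excess mutant staining justifies your constructs and becomes their readout. Equally pale embryos point to a later failure.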